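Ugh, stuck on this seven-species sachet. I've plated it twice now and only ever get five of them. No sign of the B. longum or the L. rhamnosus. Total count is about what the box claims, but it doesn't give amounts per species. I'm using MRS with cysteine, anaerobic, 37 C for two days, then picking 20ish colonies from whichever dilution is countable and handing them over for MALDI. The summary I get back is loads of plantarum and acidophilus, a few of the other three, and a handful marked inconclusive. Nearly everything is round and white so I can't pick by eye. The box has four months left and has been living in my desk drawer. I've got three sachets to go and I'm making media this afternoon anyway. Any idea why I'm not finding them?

Most likely they're outnumbered. Blends are rarely equal, and with 20 picks you'd miss a species at 2% about two times in three. The B. longum may also have died off in your drawer, since it stores poorly at room temperature. Before opening another sachet, ask for the hit lists behind the inconclusives and have those rerun with formic acid extraction, as bifidobacteria often smear badly. Look for L. zeae at 1.7 to 2.0 too, because directly spotted rhamnosus can come back as this close relative on an older stock Biotyper library. Test any such colonies with rhamnosus primers that exclude zeae and casei, since you may have grown it already.

This afternoon, make two selective plates alongside your usual one. For longum, use MRS with 0.05% cysteine and 50 mg/L mupirocin, or TOS-mupirocin agar. Any other bifidobacteria in the blend will grow too. For rhamnosus, use MRS with 10 mg/L vancomycin at 42 to 43 C, since vancomycin stops acidophilus and bifidobacteria, and the heat holds back most plantarum. Add antibiotics once the agar is at about 50 C.

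Rehydrate one sachet for 20 to 30 minutes in peptone saline with cysteine, and plate your usual dilution plus the three or four less dilute ones. Incubate anaerobically for 72 hours and pick every colony size, including pinpoints.

If either is still missing, run species-specific PCR on the powder. A positive suggests it's there but dead or very scarce, while a negative with good controls calls the label into question. Put the spare sachets in the fridge.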